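A carboxylase assay is supposed to measure activity by counting product. I've been reading how, in hot extract, the coenzyme A-linked product can fall apart during incubation, releasing an acid that the detector misses. What I take from it is that any incubation also gives side reactions time to erase what I hope to count.

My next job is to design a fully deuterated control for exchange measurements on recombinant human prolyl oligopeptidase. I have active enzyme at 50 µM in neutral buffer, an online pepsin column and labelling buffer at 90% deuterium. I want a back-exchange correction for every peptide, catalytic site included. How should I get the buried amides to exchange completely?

I'll need hours in denaturant, so that is my equivalent of the hot extract. The species at risk is the intact protein, and the likely threat is its own activity. Its fragments, like that acid, would escape my usual search, and I'd lose their corrections.

The evidence is thin, but this enzyme can cut itself even in 6 M guanidine, for all its preference for short substrates. Peptides containing proline and alanine are the casualties. So I'll first treat one aliquot with tight-binding inhibitor, trying a 13-fold excess for 30 minutes, and assay it. A second gets solvent only, because a covalent inhibitor could hide the catalytic peptide. Both then get three hours at 25 °C in 6 M deuterated guanidine with reductant, at 90% deuterium. I'll correct vulnerable peptides from the first and, if it survives, the catalytic peptide from the second.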